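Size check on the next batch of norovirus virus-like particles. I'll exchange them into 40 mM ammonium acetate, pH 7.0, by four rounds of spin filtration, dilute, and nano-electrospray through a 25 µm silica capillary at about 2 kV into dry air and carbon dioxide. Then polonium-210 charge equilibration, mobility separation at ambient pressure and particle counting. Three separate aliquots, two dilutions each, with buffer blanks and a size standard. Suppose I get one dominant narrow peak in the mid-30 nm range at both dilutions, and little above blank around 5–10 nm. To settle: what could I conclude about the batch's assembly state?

The batch would be predominantly assembled into uniform, full-sized particles, consistent with T=3 capsids of 180 VP1 subunits, with little free protein under these buffer conditions.

After charge equilibration, most detected particles are singly charged, so mobility gives their dry diameter. The mid-30 nm range fits a roughly 10 MDa norovirus shell, which reads somewhat smaller than its outer diameter of about 38–40 nm in solution. T=1 shells would appear in the low-to-mid 20s, and free VP1 monomers and dimers at roughly 6–9 nm. A narrow peak that stays put on dilution also argues against clusters formed by subunits drying together in a droplet, since those would shift with concentration.

Could the spray itself break the shells and misrepresent the sample? Nano-electrospray from neutral ammonium acetate is gentle, and there is no high-energy collision step at ambient pressure. More directly, rupture would move signal out of the capsid peak and into fragments. Each fully dissociated shell would release 90 dimers, so appreciable breakup would be conspicuous at 5–10 nm, where there is almost nothing. Breakage also could not create a narrow capsid-sized peak, so it does not affect this reading.

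With agreement across the three aliquots, clean blanks and the standard at its expected size, record the batch as predominantly intact, T=3-sized VLPs in 40 mM ammonium acetate at pH 7.0, and report the modal diameter and peak width.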